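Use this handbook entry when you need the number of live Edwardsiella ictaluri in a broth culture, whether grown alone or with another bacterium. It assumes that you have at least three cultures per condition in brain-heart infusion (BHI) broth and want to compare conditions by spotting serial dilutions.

A plate count works only if isolated cells can grow. On ordinary BHI agar, E. ictaluri may appear only as crowded patches, probably because of peroxide.

1. **Put bovine liver catalase at 100 U/mL in all counting agar.** It restores separate colonies. The milligrams per litre are 100,000 divided by the activity in U/mg.
2. **Add it fresh and filter-sterilized at 45–50 °C.** Higher temperatures damage it.
3. **Store plates cold and dark.** Light can generate peroxide.
4. **Test your strain with and without it first.** Experience covers only one strain and one dose. Equal counts of well-spaced colonies mean that you can leave it out.
5. **Spot controls and mixtures on the same supplemented batch.** Otherwise, a catalase-positive partner could improve recovery only in mixtures.
6. **Plate partners alone.** This shows whether appearance distinguishes them.
7. **Supplement any selective agar and check it against nonselective catalase agar.** Two unsupplemented media can fail together.
8. **Incubate at 30 °C overnight and recheck at 48 hours.** Counts must be stable.
9. **Score only separate colonies.** Patches cannot be counted. CFU/mL equals mean count × dilution factor ÷ mL spotted.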